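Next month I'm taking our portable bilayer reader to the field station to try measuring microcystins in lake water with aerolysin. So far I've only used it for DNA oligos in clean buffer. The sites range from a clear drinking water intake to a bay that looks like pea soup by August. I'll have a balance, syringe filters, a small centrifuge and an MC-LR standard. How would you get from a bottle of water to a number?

I'd use standard additions and report MC-LR equivalents, rehearsing on spiked lake water before leaving.

- Collect in amber glass. For total toxin, freeze and thaw three times, spin and filter through glass fibre. For dissolved toxin, gently filter fresh water.
- Add KCl to 4 M (3 g per final 10 mL) and buffer to pH 7.5.
- Count events matching MC-LR per second of open pore, starting around 100 mV. Add three spikes on the same pore, staying within about 50 nM total, extrapolate to zero rate and correct for dilution.

Dilute bay samples tenfold if blockades step or stick, since excess toxin keeps the pore occupied and can lower the count. Try intake water directly with long recordings, but the WHO guideline of about 1 nM is near the detection limit, so pack C18 cartridges and methanol to concentrate it, evaporate the eluate and check recovery. Run blanks, and freeze splits for LC-MS/MS before any safety decision.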